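A tool built to remove one of a protein's functions often removes a second, and the first gets credit for both.

The scaffold protein TKS5 stops gathering on endosomes, the cell's sorting compartments, after a double mutation intended to prevent lipid binding. Lipids look essential, yet most of the failure comes from losing association with a protein partner.

In the fly receptor Robo3, a domain swap intended to prevent cleavage fails to do so in cultured cells, but does detach a partner that raises its surface levels. Weak signalling could then be wrongly blamed on blocked cleavage.

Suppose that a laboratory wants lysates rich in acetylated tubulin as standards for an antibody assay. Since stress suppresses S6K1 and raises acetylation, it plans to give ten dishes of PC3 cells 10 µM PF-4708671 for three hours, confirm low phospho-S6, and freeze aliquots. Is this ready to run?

No. Like those mutations, the inhibitor is being trusted to change only what it was designed to change. Here the extra casualty may be dephosphorylated S6K1, which is thought to support acetylation. The analogy can't supply the direction, but in these cells the drug lowers acetylation, so the high standard would fall below untreated material.

PF-4708671 stops catalysis while increasing the kinase's own phosphorylation at Thr389. Stress reduces both, so the drug cannot replace it, and may not spare non-catalytic functions. Use a real stress, such as starvation. First compare it with untreated cells, and scale up only if phospho-Thr389 and phospho-S6 fall while the acetylated-to-total tubulin ratio rises.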